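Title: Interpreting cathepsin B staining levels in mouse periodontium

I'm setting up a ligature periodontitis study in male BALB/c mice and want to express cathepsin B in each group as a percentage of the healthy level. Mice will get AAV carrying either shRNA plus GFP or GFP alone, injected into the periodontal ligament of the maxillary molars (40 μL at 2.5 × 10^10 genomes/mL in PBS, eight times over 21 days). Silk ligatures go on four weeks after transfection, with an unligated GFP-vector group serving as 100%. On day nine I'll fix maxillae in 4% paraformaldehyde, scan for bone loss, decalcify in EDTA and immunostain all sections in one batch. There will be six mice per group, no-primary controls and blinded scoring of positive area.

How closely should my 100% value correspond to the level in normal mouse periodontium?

It should be reasonably close, probably within the scatter of positive-area scoring with six mice.

Could the injections or GFP raise the baseline? That would require inflammation persisting until harvest, since macrophages are rich in cathepsin B. Eight 40 μL injections will injure the tissue locally, but counting your four weeks from the last one, it has 37 days to recover, and mouse periodontal ligament remodels quickly. BALB/c mice can respond to GFP, but AAV is only mildly inflammatory and your total dose, 8 × 10^9 genomes, is modest. Any residual effect should be small beside active ligature inflammation, and every group receives vector and GFP. Use the unligated GFP-vector group as 100%, labelled as such.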